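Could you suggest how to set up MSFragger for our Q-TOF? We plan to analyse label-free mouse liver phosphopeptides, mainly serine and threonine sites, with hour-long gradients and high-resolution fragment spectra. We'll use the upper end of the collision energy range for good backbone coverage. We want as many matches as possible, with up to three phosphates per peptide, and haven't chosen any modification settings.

Start from what will reach the detector, since hard collisions can strip off the very group you are searching for. Once a group is mostly gone, candidates that retain it explain few additional peaks, and they probably raise the score needed to pass the error filter.

For you that group is phosphate. The tempting choice is a hybrid search covering both retention and loss, but I suspect it would leave some liver spectra unidentified. On an Orbitrap at around NCE 35, labile offsets alone give about 15% more label-free matches than hybrid, whereas at NCE 25 the two are level. Your energy scale doesn't translate directly, so you need to check which case applies.

On representative runs, divide the three phosphates between variable modifications and offsets as 3:0, 2:1, 1:2 and 0:3, always at 1% FDR. For 0:3, enter labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with delta mass localization and a −18.01056 fragment remainder. If phosphate loss dominates, that split should lead. Confirm that unique peptides and confidently localized sites hold up before adopting it.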